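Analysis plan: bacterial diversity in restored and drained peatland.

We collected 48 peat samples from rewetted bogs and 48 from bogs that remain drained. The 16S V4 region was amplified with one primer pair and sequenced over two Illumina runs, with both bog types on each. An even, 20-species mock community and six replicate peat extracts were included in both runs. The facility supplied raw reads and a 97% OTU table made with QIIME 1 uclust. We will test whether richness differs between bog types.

Amplicon reads come from real organisms, but also from PCR chimeras, sequencing errors and leakage between libraries. Artefacts tend to be scarce, as do many real peat bacteria. True mock members are all abundant, so a cutoff raised until the mock shows 20 OTUs could look successful while stripping real diversity from peat. We will therefore proceed as follows.

1. We will remove PhiX and other non-16S reads before clustering and chimera checking.

2. We will discard OTUs with one or two reads across the table, then provisionally discard those totalling less than 0.00005 × all reads.

3. With bog type concealed, we will tabulate retained OTUs in every sample and the mock at 0.001%, 0.0025%, 0.005%, 0.01% and 0.02%. With 96 equally deep samples, an OTU confined to one needs about 0.5% of its reads to pass the default. We will lower the cutoff if it removes credible, locally abundant OTUs, and will not raise it to correct the mock.

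4. We will confirm recovery of the mock's members and compare segments of surplus sequences with their references. Mosaics indicate chimeras, while matches to peat libraries suggest contamination.

5. If the mock remains several-fold too rich, we will investigate contamination and reprocess all libraries with UPARSE. Uclust can leave hundreds of spurious OTUs despite chimera checking, so this change is likely to matter most.

6. We will estimate leakage from foreign reads in the mock and treat trace detections cautiously, because a whole-table filter cannot remove leakage from abundant OTUs.

7. We will rarefy to equal depth and test the bog difference at each cutoff, reporting richness as relative among identically processed samples.

The 0.005% default is a convention, and laboratories disagree on whether it suffices. We will check it by comparing the mock and replicate extracts between runs.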